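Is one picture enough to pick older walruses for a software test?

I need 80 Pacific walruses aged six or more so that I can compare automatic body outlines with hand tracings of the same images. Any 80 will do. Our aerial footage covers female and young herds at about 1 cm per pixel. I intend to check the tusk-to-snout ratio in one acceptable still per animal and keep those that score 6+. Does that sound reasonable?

Yes, that will work. When an acceptable still puts a walrus in the broad 6+ group, the assignment is stable from frame to frame.

Single stills cause trouble when people want finer ages or a herd's age proportions. Across eight classes, about one assignment in three changes on an equally good or better image, and animals initially scored between 4 and 15 tend to be scored young. Those projects need to look through many frames for the most perpendicular view and pool classes where they can.

What matters in your case is that any 80 will do. An animal that moves from 6–9 to 10–15 still qualifies. You will pass over some that score 3–5 and would have reached 6+ on a better view, but you aren't estimating how common older animals are or how large they are on average. Leaving them out does no harm to a comparison of two outlines on the same picture.

Use one acceptable still each, stop at 80, and start tracing.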